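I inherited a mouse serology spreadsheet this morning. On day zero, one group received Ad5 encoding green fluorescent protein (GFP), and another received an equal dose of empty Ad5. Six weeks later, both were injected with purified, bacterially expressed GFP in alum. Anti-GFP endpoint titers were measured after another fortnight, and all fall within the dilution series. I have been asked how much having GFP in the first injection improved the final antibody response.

I should compare the two groups directly and keep empty Ad5 as the control. I will average the log2 titers in each, subtract the control mean from the GFP-primed mean, and calculate a two-sided Welch confidence interval. Raising two to those values gives the geometric mean ratio and its limits. No titer is out of range, so none needs special handling.

When would I distrust this control? If the second injection also relied on Ad5, immunity from the empty particles would usually blunt the antibody and CD8 responses to its insert. I would then need buffer-first mice to avoid overstating the prime's total value.

Here the second injection is protein in alum. The GFP arrives ready-made, and there is no adenoviral delivery for that immunity to obstruct. The groups differ only in whether the prime encoded GFP, which is exactly what I was asked about.

Findings on repeated Ad5 vary among labs, so for any future Ad5 boost I would test empty-first against buffer-first myself. Today's analysis needs no extra arm.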